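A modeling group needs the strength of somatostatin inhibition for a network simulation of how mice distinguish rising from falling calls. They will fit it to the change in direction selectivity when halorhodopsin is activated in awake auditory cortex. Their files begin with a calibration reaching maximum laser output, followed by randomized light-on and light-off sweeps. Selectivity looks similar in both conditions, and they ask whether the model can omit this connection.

The usual approach fits the weight directly to the on–off difference, but this assumes that calibration left the circuit intact.

As a rough sketch, write that difference as Δ ≈ w × f × R, where w is the inhibitory weight, f is the fraction suppressed, and R is the recurrent activity on which inhibition acts. Maximizing f seems helpful. However, excessive silencing may leave cortex persistently bursty and poorly responsive, reducing sound-driven R in both trial types. A fit assuming normal R then underestimates w, however well trials were randomized.

These files lack a pre-exposure baseline, so they cannot justify deleting the connection. Obtain recordings from unexposed mice, measuring firing, burstiness, and evoked responses first. Increase brief pulses from dim and stop once spontaneous firing clearly rises, accepting roughly 25–100%. Fit the model as partial suppression that reproduces this rise, since laser output does not give f.

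The masking is inferred, its likelihood is unknown, and bright-light findings vary across labs. Check that light-off measurements remain stable after calibration and at closing before fitting any session.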